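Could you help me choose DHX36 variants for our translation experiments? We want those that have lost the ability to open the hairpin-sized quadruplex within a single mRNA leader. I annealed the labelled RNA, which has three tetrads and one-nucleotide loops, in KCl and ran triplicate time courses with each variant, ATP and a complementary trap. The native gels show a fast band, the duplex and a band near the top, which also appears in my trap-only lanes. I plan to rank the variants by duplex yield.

That top band appears without protein, so it cannot be an enzyme complex. It is probably intermolecular quadruplex, which gives the same duplex as your intramolecular fold. A fold as stable as yours could stay shut while the intermolecular form supplies all the product, and you would rank the wrong activity.

First confirm the bands against folded RNA alone, a duplex marker and lithium-annealed RNA, in which the top band should weaken. Then divide each band by the total RNA signal in its lane, including at time zero, and plot every fraction against time.

Score each variant by U(t) = 1 − m(t)/m(0), where m is the fast, intramolecular fraction. Where m falls further than with trap alone across replicates, fit m(t) = c + A·exp(−kt) and compare apparent rates, noting starting abundance.

Look at wild type first. If its m stays flat, this substrate cannot identify the variants you want, however much duplex forms. Confirm activity on a two-tetrad quadruplex before going on. Evidence for such selectivity is limited, so let your own wild-type lanes decide.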